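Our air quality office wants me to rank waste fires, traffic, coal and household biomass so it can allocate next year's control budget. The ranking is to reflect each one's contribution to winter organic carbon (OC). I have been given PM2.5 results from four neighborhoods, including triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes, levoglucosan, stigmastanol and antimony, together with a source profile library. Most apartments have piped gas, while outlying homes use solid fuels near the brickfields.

I should include natural gas in the base chemical mass balance, although nobody proposes spending money on it. Fitting only the four budget categories could change their order.

My reasoning is that each marker is modeled as the sum of source OC multiplied by that source's marker-to-OC ratio. Gas can have very high PAH ratios, so replacing its PAHs takes a much larger amount of OC from something else. Dropping its 1–2% of OC can lift waste burning to around one and a half times its base value, and can lift coal too. Triphenylbenzene gets only its uncertainty-weighted say in the solution and cannot hold waste in place.

With gas entered, I will screen the remaining minor sources by the fraction of each fitted marker they explain. The fitting species will include triphenylbenzene, PAHs and alkanes of both odd and even chain length. The modified pseudo-inverse normalized matrix will tell me how heavily waste depends on the shared ones.

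The brickfields need a collinearity check against biomass. If I cannot retain them, the office must hear that kiln carbon may sit inside another category or in the unassigned portion.

I will then repeat the ranking with gas removed and all other settings frozen. I expect R² and χ² to be poor at separating the two versions, so local fuel use and individual residuals must also guide me. I will be suspicious of overpredicted triphenylbenzene, even if more of the OC appears accounted for.

Further runs will each replace one waste or biomass profile. Biomass can shift severalfold, enough to reorder the list, so I will match local fuels and consult stigmastanol for dung. I will also check for a moderate correlation between logged antimony and logged triphenylbenzene, treating it as qualitative support.

My memo will give base contributions and sensitivity ranges, marking ranks that flip among plausible runs as unresolved. The rough factors above have too little evidence behind them to serve as corrections.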